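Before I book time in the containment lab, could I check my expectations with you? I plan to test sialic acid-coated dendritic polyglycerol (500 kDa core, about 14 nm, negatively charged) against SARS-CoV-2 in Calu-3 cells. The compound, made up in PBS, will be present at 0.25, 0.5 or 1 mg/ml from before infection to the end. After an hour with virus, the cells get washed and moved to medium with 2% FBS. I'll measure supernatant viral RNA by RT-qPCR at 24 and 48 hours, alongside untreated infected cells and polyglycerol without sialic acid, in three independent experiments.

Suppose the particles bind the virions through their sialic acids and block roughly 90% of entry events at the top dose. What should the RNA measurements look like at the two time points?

My first expectation is a dose-dependent fall in viral RNA. If only a tenth as many cells are infected initially, the top dose should give roughly tenfold less RNA, or about 3.3 extra qPCR cycles. Since the compound stays in the medium, it also hinders later rounds of entry, which could enlarge that gap.

What could undo that reading is the particles killing the cells, because fewer living cells would also release less virus. They would have to do substantial damage within two days, though, and I see little reason for that. Polyglycerol is very hydrophilic and generally well tolerated, and membrane damage by dendritic polymers is mainly associated with positive charge, whereas yours are negative. Your top dose is also only about 2 µM in particles, at most. The uncoated polyglycerol covers effects of the scaffold, although not of the coating itself. A routine viability reading on uninfected treated cells would document this, but I wouldn't expect it to change the interpretation.

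So the straightforward expectation holds. At 24 hours, look for roughly a log less RNA at 1 mg/ml, perhaps more, with smaller reductions at the lower doses and uncoated polyglycerol close to untreated. By 48 hours, RNA should have risen in the treated wells too, since the block is incomplete. The gap may widen if the controls are still growing, or narrow if they have plateaued, but the top dose should most likely remain clearly lower.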